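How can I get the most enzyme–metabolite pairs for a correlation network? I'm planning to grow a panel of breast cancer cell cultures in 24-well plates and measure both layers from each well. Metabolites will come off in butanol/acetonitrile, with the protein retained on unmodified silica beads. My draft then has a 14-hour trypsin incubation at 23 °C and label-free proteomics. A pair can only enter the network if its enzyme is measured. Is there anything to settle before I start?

Settle the digest, because it limits which enzymes ever reach your network. For cells on those beads, a rapid trypsin protocol at 60 °C identifies about 25–30% more proteins than the incubation you drafted. That is known from a single cell line and refers to proteins overall, so don't assume the same percentage of extra pairs.

Here is the whole preparation. Lyse each well by scraping and pipetting in 420 µL of n-butanol:acetonitrile (3:1) chilled to −20 °C. Add 80 µL of 400 or 700 nm beads in water, at ten parts beads to one part protein. After five minutes of cold sonication and five on ice, put the samples on a magnet and save the extract for metabolomics.

Resuspend the beads in the enzyme supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, using 100 µL for 100 µg of protein. Add heat-stable rapid trypsin at 1:25, then shake at 1,000 rpm and 60 °C for an hour. Remove the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt. Keep these conditions together, as it isn't known which of them accounts for the improvement.

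Someone may point out that overnight digestion gives fewer missed cleavages. It does, but that statistic is computed on the peptides you found. An enzyme that went undetected does nothing to worsen it, while taking all its pairs out of your network. Go by protein and peptide identifications and sequence coverage.

There is a deeper option. Methyl-tert-butyl ether extraction, followed by overnight digestion of the urea-dissolved pellet, gives about 10% more proteins than the best bead digest. It also means more handling and more variable metabolite measurements, and your correlations depend on those measurements too.

For your network, I would keep the beads and use the complete rapid protocol across the panel.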